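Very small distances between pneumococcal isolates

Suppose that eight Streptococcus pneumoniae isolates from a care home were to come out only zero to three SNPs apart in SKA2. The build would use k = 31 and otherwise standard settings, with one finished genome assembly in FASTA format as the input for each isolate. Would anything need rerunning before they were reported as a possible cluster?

No rerun is needed. Falsely short distances do arise when SKA2 is given raw reads at about 20×, because its default minimum k-mer count of 5 then discards most true SNPs. In that case you would run `ska cov` and lower `--min-count`, typically to 3. These inputs are assemblies, however, and the count filter is not applied to them, so changing it would recover nothing. Keep the existing build, take the distances from `ska distance`, and report the eight isolates as a possible cluster.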